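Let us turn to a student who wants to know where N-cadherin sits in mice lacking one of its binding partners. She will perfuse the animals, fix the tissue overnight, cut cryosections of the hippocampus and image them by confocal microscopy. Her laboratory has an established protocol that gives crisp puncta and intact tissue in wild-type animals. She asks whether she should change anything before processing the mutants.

Suppose her protocol is the usual brain mixture of 9% glyoxal and 8% acetic acid. You may remember that this acid causes trouble in heart, where it suppresses N-cadherin staining and the strong mixture shrinks muscle fibers. For heart, we begin with 3% glyoxal in PBS alone. But she is cutting hippocampus. Acidified glyoxal works well in brain, and her wild-type sections bear that out. She should keep her recipe, process mutants and littermates together, and image both with the same settings.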